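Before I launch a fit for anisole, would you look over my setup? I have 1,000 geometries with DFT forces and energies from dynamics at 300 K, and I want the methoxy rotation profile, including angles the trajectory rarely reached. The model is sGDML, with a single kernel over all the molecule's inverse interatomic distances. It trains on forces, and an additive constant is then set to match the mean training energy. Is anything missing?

Your setup can go ahead as written. The energy zero needs special treatment in body-ordered linear models such as ACE. Their interaction terms vanish when atoms separate, so a mean-based one-body term makes free atoms as stable as the molecule, which can distort even a nonreactive torsion outside the data. Those models should have their one-body terms fixed to isolated-atom energies.

You have a whole-molecule kernel with no explicit body ordering, and its constant is added after the forces have determined the surface. Changing that constant moves every point equally and cannot alter a barrier, so calculations on free atoms would gain you nothing.

Choose the kernel length scale on validation data, set the constant from the mean as planned, and check energy and force errors on separate test geometries. Report the rotation profile relative to its minimum. As with any fitted model, sparse coverage can make predictions unreliable, so compute several DFT points along the rotation, especially near the top. If they disagree with the model, add training geometries there and refit.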